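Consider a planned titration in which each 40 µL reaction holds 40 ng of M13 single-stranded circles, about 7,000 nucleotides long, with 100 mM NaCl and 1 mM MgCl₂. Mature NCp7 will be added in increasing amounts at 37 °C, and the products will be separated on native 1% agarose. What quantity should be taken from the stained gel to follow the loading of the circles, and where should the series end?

Begin with what sets migration. Bound protein adds mass and masks charge, which tends to slow DNA, whereas a smaller coil passes more easily through the pores. For NCp7 on these circles, compaction wins. Loading therefore increases the distance travelled, and a count of retarded DNA misses it.

This gives the quantity to plot. If d is the band's distance from the well and d₀ is that of identically incubated free DNA, the shift is (d − d₀)/d₀. It grows with added protein until the circles are saturated.

Next, locate that endpoint. At roughly 330 g per mole of nucleotide, 1 ng/µL is about 3 µM nucleotides. One protein per 8–10 nucleotides then corresponds to about 0.30–0.38 µM NCp7.

Finally, compact particles can join together in a second, slower process. The resulting smears and well signal need their own tally. Compaction occurs within one molecule, while joining requires encounters between them, so diluting both partners at one protein per 10 nucleotides reduces the smearing.

Accordingly, titrate to just past 0.38 µM and read saturation from the plateau in forward shift.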